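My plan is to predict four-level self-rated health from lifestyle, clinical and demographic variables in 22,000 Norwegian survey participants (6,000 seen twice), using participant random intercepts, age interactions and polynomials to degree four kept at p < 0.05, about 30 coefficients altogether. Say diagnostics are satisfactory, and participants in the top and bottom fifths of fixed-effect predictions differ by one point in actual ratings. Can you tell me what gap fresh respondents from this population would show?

Let's start with what linear mixed regression was built for: a continuous response, terms chosen in advance, and plenty of independent subjects per coefficient. We have four ordered categories, which could matter for individual predictions. But our target is a difference in average recorded ratings, and fresh respondents will use the same scale, so its coarseness affects both gaps equally.

We also chose terms by significance, so we have fitted some noise. How much? A one-point gap between the extreme fifths implies a prediction SD of roughly 0.36. If ratings have an SD around 0.7 to 0.8, we explain about a fifth to a quarter of the variance. With 30 coefficients and 22,000 people, the expected shrinkage is roughly 30/22,000 times a noise-to-signal variance ratio of three or four, or about half a percent. Even if we screened several times as many terms, we would lose only a percent or two. Quartics can misbehave at extreme values, but those few people barely move the average rating of an entire fifth.

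Finally, could we be benefiting from having seen some people twice? We would be if their fitted intercepts entered the ranking, since those contain their own answers. We ranked on fixed effects alone, however, which is exactly the information we will have for newcomers.

So we should expect fresh respondents from this population to show essentially the same gap, about one point, give or take a few hundredths in a large sample.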